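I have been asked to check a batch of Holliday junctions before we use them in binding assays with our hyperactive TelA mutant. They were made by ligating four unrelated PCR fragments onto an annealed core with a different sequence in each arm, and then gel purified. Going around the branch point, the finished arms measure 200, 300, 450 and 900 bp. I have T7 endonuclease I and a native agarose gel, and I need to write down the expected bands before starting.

Most people would start by assuming that the nuclease cuts two opposing strands and adding up neighbouring arms. Is there a reason to do otherwise here?

That prediction can miss the main bands when a hyperactive TelA mutant has made the junction at a perfect inverted repeat. Even a short digest then gives mostly single arms, as if all four strands were cut, and making the centre of the repeat asymmetric does not reliably prevent it. The evidence comes from one resolvase system, and the cause is unproven.

My junction, however, was assembled from four unrelated arms. It has no inverted repeat, and TelA played no part in making it. It is an ordinary asymmetric junction, so I will use the usual prediction.

1. I add all four arms to get 1,850 bp. The intact junction should migrate more slowly than linear DNA of that size because it is branched.
2. For cleavage along one axis, I pair 200 with 300 and 450 with 900. This gives 500 and 1,350 bp.
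3. For the other axis, I pair 300 with 450 and 900 with 200. This gives 750 and 1,100 bp.
4. I confirm that each pair of products sums to 1,850 bp.
5. I digest one aliquot, starting with 3 units for 10 minutes at 30 °C, and incubate another without nuclease.
6. I stop both reactions with EDTA and run them beside a ladder on a 1.5% native agarose gel.
7. I look for loss of the slow band and the appearance of the predicted products only in the digested lane.

The two pairs need not be equally strong, since the enzyme may prefer one axis. Within each pair, the shorter fragment will stain more faintly. I am entering 500, 750, 1,100 and 1,350 bp on the gel sheet.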